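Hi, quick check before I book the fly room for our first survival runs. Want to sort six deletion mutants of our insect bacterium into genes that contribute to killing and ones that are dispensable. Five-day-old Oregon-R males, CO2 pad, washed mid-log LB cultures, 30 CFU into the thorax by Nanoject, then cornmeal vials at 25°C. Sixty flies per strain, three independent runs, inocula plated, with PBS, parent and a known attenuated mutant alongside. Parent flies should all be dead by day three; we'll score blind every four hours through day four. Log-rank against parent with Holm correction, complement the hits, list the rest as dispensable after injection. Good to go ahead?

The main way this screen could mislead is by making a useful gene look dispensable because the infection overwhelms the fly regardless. Thirty cells sounds small, but is it small for this bacterium? The outcome is the only guide, and a dose that kills every fly by day three may have plenty of margin. If a deletion modestly reduces the chance of surviving the early immune response, enough cells could still get through to give nearly the parent's survival curve. Nearer the dose at which flies sometimes survive, the same defect could mean later and fewer deaths.

Would the design expose this? Frequent scoring and three runs improve precision, but they would repeat the same saturated comparison. Your known mutant could separate clearly while milder ones stay hidden, and complementing hits does nothing for false negatives.

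I would add one lower dose. Titrate the parent to about 90–95% mortality, starting near 10 CFU, where empty injections are still negligible. Run every strain at that dose and at 30 CFU, with sixty flies per group and inocula plated as planned, since a small shortfall could mimic attenuation. Until then, a mutant that matches the parent should be recorded only as showing no detectable difference at 30 CFU.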